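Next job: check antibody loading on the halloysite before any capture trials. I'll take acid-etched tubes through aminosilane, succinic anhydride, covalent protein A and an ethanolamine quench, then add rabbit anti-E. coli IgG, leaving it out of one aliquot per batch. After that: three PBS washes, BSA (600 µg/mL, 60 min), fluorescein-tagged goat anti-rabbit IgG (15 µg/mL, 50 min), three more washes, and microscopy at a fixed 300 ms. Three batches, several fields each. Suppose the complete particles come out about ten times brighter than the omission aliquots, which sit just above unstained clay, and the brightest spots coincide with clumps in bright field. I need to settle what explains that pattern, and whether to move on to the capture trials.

The first alternative to consider is that the fluorescent secondary sticks directly to the particles. Etched halloysite has a large adsorptive surface, and protein A can bind goat IgG, although weakly. To explain the result, these routes would have to supply most of the signal. The omission aliquots have the same clay, linkers, protein A, BSA block and secondary exposure, yet sit just above unstained clay. Direct sticking and autofluorescence together therefore account for only about a tenth of the complete particles' brightness.

The bright clumps raise a second possibility, which is that aggregates trap unbound secondary. However, a clump also puts many more tubes in the light path, so evenly coated material should be brightest exactly there. Trapping should occur in the omission aliquots too. It would mislead only if adding rabbit IgG created much larger aggregates that then held free secondary through three washes, which is an unlikely source of a tenfold difference across three batches. Comparing similarly sized objects in the existing images would confirm this, and would keep clump size from inflating the ratio.

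Finally, some rabbit IgG could be adsorbed on the surface instead of held through its Fc region by protein A. The stain cannot distinguish these, but protein A binds rabbit IgG strongly, and either form represents antibody retained through washing. The distinction affects how much is active, which the capture trials will address.

The pattern is best explained by rabbit IgG loaded on the tubes and specifically detected by the secondary, with clumps appearing brightest because they contain more coated material. It is reasonable to move on to capture trials, dispersing the particles gently and consistently and carrying the antibody-free particles along as the negative control. The tenfold figure demonstrates loading, although it does not give an absolute amount of antibody per tube.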